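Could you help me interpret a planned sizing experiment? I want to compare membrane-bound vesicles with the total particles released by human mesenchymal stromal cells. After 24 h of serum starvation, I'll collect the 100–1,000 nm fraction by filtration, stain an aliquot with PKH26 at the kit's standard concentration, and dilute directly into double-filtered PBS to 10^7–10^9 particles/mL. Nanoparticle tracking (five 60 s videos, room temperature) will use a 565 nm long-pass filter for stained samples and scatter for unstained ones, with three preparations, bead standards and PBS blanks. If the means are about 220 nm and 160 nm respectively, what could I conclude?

Let's follow the particles. Starved cells release vesicles, protein aggregates and some debris. Filtration loses many small vesicles and retains some large ones on the membrane, but both aliquots share that bias.

Then we add PKH26 to just one. Some dye enters membranes, where it can enlarge or clump vesicles, and some binds nonvesicular material. Where does the rest go? We never remove it, and this greasy dye aggregates in PBS into fluorescent, vesicle-sized particles. They form after filtration, and their emission passes our 565 nm filter. Could there be enough to matter? A 2 µM stain holds about 10^15 molecules/mL. At very roughly a million molecules per aggregate, 10% aggregation gives 10^8 particles/mL before dilution, potentially rivalling our vesicles. Neither beads nor PBS blanks would reveal this.

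Finally, we detect the aliquots differently. Small vesicles carry less dye and bleach below threshold sooner, so fluorescence can miss particles that scatter counts. That could plausibly add tens of nanometres to the mean, comparable to our 60 nm gap.

So we couldn't conclude that membrane-bound vesicles are larger than the total population. Dye particles, altered vesicles and detection bias are likelier explanations. We should take dye alone and unconditioned medium through identical staining and dilution, then measure stained and mock-stained samples in scatter, comparing counts and distributions. Reading the stained sample in both modes then tests detection selectivity. If dye particles appear, we need less dye plus density-gradient cleanup, or a less aggregation-prone label, before comparing sizes.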